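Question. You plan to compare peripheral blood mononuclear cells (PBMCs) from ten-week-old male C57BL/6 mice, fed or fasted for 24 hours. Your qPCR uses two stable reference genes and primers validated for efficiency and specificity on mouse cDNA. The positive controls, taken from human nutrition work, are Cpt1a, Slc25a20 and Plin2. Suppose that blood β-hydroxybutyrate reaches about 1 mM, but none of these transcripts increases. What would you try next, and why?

Model answer. Faulty primers are the usual suspect, but these have been validated on mouse material.

What has not been validated is the expectation, which was imported from a different species. A positive control is informative only where it is known to respond. Elsewhere, its failure may reflect the organism's biology and say nothing about whether the treatment worked.

Here, PPARα targets that rise in people are being used to judge mice whose ketones already indicate fasting. The likely error is a false negative, leading us to discard sound samples or prolong the fast needlessly.

It is an observed fact, with no known explanation, that mouse PBMCs at 24 hours can show no clear increase in Cpt1a or Slc25a20, and a decrease in Plin2. I would therefore return to the same cDNA and measure the SREBP-1 pathway genes Srebf1, Insig1 and Scd1, expecting all three to fall. Laboratories do not all agree, so this expectation needs checking in our animals.

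I would subtract mean reference Ct from target Ct, then fed ΔCt from fasted ΔCt. The fold change, 2^(−ΔΔCt), should be below one across the group. If it is, and glucose, insulin and weight have also dropped, I would accept the samples. If these genes are flat too, I would examine baseline feeding, detection limits and cell composition.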